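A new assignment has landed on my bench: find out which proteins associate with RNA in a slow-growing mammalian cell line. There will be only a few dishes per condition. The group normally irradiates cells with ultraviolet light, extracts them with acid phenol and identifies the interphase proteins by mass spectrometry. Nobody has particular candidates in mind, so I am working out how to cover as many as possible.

What limits me is how much protein stays attached to RNA through the extractions. UV seems to link only a small fraction. Seeing lots of RNA at the interphase would not reassure me, since a transcript needs only a few crosslinks to get there.

For discovery from a few dishes, mild formaldehyde makes more sense because it retains much more protein. I will give the cells 10 minutes in 0.1% formaldehyde in PBS at room temperature, then 5 minutes in 125 mM glycine. Three separations, heating, RNase digestion and a final separation will deliver the proteins to the organic phase.

Will I just be gluing everything together? At this dose recovery should still need RNase and leave out abundant non-binders, but that rests on limited markers in HEK293T cells. I will load equal fractions from formaldehyde, UV, uncrosslinked and no-RNase preparations, probing hnRNP C and SRSF1 as positives and histone H3 and actin as negatives.

Some hits could be partners of binders. Once I have a shortlist, UV can test direct contact.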